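X-ray scattering is meant to tell us how molecules are arranged, and a peak at 4.8 Å announces peptide β-sheets. But certain fibrils have sheets and no such peak, possibly because slanted packing removes the reflection. You need another method, such as infrared, to see them.

Cancer diagnostics has a similar trap. An antibody to the internal end of DLL3 can find nothing in a patient who responds to a drug against its external end, possibly because of altered splicing. The mechanisms differ, but each test stakes everything on one feature.

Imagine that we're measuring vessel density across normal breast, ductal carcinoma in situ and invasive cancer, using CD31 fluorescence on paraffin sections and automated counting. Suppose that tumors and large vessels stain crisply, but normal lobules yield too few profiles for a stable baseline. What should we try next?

Again one feature represents several forms, so a form lacking it will look like empty space. CD31 is our peak, our antibody site. Those lobules may be full of capillaries, and sampling extra fields would preserve an exaggerated rise toward cancer.

Here is what you couldn't deduce: most lobular capillaries can display CD36 without detectable CD31, and von Willebrand factor won't rescue them. Carcinoma vessels mostly lack CD36, so don't just swap antibodies. Put CD36 and CD31 on one section. Since findings vary among laboratories, check that your CD36-only structures hold red cells and join CD31-positive vessels. Leave out fat cells, and count validated vessels positive for either.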